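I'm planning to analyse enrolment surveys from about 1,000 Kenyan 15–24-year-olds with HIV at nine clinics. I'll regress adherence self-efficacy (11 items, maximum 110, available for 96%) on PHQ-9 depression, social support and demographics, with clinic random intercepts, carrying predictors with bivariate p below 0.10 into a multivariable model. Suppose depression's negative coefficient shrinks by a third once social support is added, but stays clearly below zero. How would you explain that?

I'd say that part of depression's association with self-efficacy is shared with social support, and the rest is independent of support as you measured it. Presumably the more depressed young people report less support, and those with less support feel less able to adhere. Without support in the model, depression takes credit for both. Once you compare people with similar support, about two thirds of the slope remains.

I do wonder whether the coefficient could shift just because the two models include different people. But the 4% without self-efficacy scores are absent from both, so they can't cause the change. Unless support is missing for many others, and you'd fit both models to the same participants anyway, that isn't the explanation.

As for why they overlap, low support might contribute to depression, making it a confounder, or depression might erode support, making it a mediator. Both give this same shrinkage in a single enrolment survey. So I'd report both coefficients and write that depression remained associated with lower adherence self-efficacy after partial attenuation by social support.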